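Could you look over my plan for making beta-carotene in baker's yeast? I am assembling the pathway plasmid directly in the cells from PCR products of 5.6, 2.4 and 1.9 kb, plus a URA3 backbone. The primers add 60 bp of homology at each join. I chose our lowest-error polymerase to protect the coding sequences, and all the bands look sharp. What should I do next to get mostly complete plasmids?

Check the fragment ends before transforming, especially on the 5.6 kb piece. A sharp band can conceal incomplete overlaps, potentially a bigger obstacle than mutations. Dilute each cleaned product and amplify it with 20-mers matching its two extremities. Avoid your long primers, which would replace lost sequence. Include a blank and, if available, an assembled plasmid to prove the primers work. If a fragment fails with working primers, remake it using another enzyme, perhaps PrimeSTAR GXL, despite some loss of accuracy, and repeat the check. Evidence for pathway constructs is lacking, so confirm junctions in colonies and sequence your final plasmid.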